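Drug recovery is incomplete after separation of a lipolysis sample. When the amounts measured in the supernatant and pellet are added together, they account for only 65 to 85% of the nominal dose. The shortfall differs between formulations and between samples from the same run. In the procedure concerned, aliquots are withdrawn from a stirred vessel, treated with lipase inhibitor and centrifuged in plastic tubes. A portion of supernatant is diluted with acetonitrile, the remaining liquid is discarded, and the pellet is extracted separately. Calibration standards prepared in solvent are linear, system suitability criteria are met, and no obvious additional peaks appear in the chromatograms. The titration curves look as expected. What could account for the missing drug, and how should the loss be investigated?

The missing drug is most likely in the discarded material, particularly an oil or cream layer and the film it leaves on the tube. The causes to consider, in order, are:

1. An unmeasured lipid phase. Undigested oil can hold much of a lipophilic drug. Look just above the pellet too, as heavily loaded medium-chain formulations can form a dense, drug-rich oil, especially early in digestion. Collect and assay any oil, rinse the tube with solvent, and use the actual phase volumes in the calculation.
2. Unrepresentative aliquots. Oil usually floats, while precipitate settles or coats the vessel and electrode. Improve mixing and sample at a fixed depth with wide-bore tips.
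3. Incomplete extraction. Calcium soaps and precipitated protein can trap drug, which solvent standards cannot reveal. Sonicate, extract twice, and try methanol or acidified solvent if the drug tolerates it.
4. Adsorption to plastic. If a rinse recovers drug even from oil-free tubes, change to glass or low-binding tubes.

To distinguish these in one run, take paired aliquots in triplicate. Extract one of each pair whole, and separate the other, assaying every fraction and the tube rinse. Also spike blank digest with a known amount of drug.

Full recovery from whole aliquots places the loss in separation or pellet extraction. Low whole-aliquot recovery with good spike recovery points to sampling, so rinse and assay the vessel. Poor spike recovery implicates extraction.

If a gap remains, assay the formulation itself, correct for titrant dilution and withdrawals, and check drug stability in the digest. Aim for 90 to 110% recovery.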